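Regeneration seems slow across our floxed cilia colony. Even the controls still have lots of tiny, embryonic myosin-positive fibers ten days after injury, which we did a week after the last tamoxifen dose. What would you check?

I'd check the control genotypes and tamoxifen first, since embryonic myosin should be mostly gone by day 10.

1. If controls carry Pax7-CreERT2, identify the allele. The Lepper/Fan version disrupts Pax7, and even the Kardon version can slow regeneration after tamoxifen. Keep Cre heterozygous, and regenotype controls for germline deletion.
2. If controls are Cre-positive flox/+, compare them with Cre-positive +/+ littermates, the better control. Losing one Ift88 copy in satellite cells can reduce ciliation and regeneration, though other cilia genes may differ.
3. Tamoxifen may linger after a week, so extend the washout to three weeks.
4. Look for persistent necrosis or calcification on H&E, which suggests excessive injury. Remake the injury agent and check the dose.
5. Run a no-primary control, because anti-mouse secondaries label damaged fibers.

To separate the remaining causes, injure Cre-positive and Cre-negative mice without floxed alleles, each with tamoxifen or oil. If all are slow, compare with young purchased wild types to distinguish technique from colony background or health.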